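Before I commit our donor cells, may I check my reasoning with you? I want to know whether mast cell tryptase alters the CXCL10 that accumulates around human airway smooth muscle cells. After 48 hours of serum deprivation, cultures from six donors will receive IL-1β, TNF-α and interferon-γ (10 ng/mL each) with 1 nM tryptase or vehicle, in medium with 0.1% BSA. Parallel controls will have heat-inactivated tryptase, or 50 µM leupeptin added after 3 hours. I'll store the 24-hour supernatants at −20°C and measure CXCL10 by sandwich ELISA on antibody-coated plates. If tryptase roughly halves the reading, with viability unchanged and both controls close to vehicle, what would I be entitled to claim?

Let's begin with what a sandwich ELISA takes for granted: the sample leaves the antibodies intact, and the analyte carries both epitopes, as the recombinant standard does. We are adding a protease, so both assumptions deserve a look.

Could carried-over tryptase digest the capture antibody? Our controls wouldn't tell us, because heating and leupeptin would protect the plate too. But to halve the reading, the enzyme would have to disable a large share of the coating during a short incubation. Tryptase is a tetramer whose active sites face a narrow central pore, which largely excludes bulky folded proteins such as IgG. We also start with only 1 nM, which loses activity over a day at 37°C and is then frozen, thawed and usually diluted. That explanation is very unlikely. Adding leupeptin to an aliquot at harvest would check it without using more cells.

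CXCL10 itself is a much better substrate candidate, being small and rich in lysine and arginine, with a flexible tail. Cleavage could destroy it or merely remove an epitope, and the ELISA cannot tell which. Either would be a real change to the chemokine, and its main opportunity is the long, warm culture period, since little should happen while frozen.

Now we use the controls. Heat inactivation argues against a heat-stable ingredient of the preparation, such as heparin. Rescue by leupeptin at 3 hours says that activity is needed after that point, when most CXCL10 accumulates. Early receptor activation or early destruction of the cytokines is therefore insufficient.

We could claim that tryptase, through its proteolytic activity, roughly halves the immunoreactive CXCL10 accumulating around these stimulated cells over 24 hours, without loss of viability. Cleavage of released CXCL10 is the likeliest mechanism, though showing that would take a cell-free incubation, and we would not yet have shown reduced synthesis, secretion or chemotactic activity. The design suits the question you are asking.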